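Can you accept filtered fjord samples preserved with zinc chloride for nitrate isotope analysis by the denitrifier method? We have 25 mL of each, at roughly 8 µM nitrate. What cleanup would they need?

They should be workable, but get the analyzing lab's agreement before shipping, because zinc can inhibit the denitrifying bacteria and incomplete conversion biases the isotope values. Volume is ample: at 8 µM, a typical 20 nmol injection takes 2.5 mL. Send the lab the zinc dose, salinity and nitrite concentrations, and flag any ¹⁵N tracer.

I would remove the zinc by precipitation. Bring 10 mL to about pH 9 with fresh, low-nitrate sodium hydroxide, let it stand for an hour, centrifuge, and pass the supernatant through a rinsed 0.2 µm filter. Nitrate stays dissolved. Avoid overshooting, since magnesium forms a bulky precipitate around pH 10. Neutralize with hydrochloric acid and remeasure nitrate to set the injection volume. Rinsed sodium-form Chelex 100 is a good alternative for low zinc doses or lingering inhibition.

If nitrite exceeds about 1% of the nitrate, remove it with sulfamic acid before neutralizing, since the bacteria convert both.

Test the procedure first on USGS34 and IAEA-NO-3 at 8 µM in nitrate-free seawater, comparing zinc-free, zinc-dosed and cleaned portions alongside a procedural blank. If the zinc-dosed standards give full N₂O yields and correct values, skip zinc removal. Otherwise, treat samples and standards identically, keeping the remaining 15 mL frozen for repeats. Next trip, simply filter and freeze a separate bottle.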